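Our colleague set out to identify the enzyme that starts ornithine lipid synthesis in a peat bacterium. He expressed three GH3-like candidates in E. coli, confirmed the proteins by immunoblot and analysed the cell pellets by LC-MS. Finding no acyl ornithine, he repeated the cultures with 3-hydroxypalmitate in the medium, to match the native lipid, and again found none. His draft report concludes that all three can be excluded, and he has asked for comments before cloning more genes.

None of the three can be excluded yet. Intact E. coli can show no product even when it contains a working GH3-like enzyme. The supplemented cultures do not close that gap, since the cells turn incoming fatty acid into acyl-CoA. They also relied on a hydroxy acid, which can give much less signal than its unsubstituted counterpart despite matching the native lipid.

I recommend retesting in crude lysate, with palmitate and 3-hydroxypalmitate in parallel. For each tube, he should dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid and sonicate the residue in Tris for 20 minutes. The final 200 µL should hold 100 µL extract (roughly 1.5 mg/mL protein), 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and a provisional 1 mM ornithine. After 30–60 minutes at 30°C, he should extract, pool replicates and look for [M−H]⁻ 369.312 and 385.307 respectively, plus diacylated lipid with the hydroxy acid.

A convincing peak will depend on the cloned gene, ATP, magnesium and added acid. Experience with these conditions extends to just one enzyme, so he should try other chain lengths before dismissing anything.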